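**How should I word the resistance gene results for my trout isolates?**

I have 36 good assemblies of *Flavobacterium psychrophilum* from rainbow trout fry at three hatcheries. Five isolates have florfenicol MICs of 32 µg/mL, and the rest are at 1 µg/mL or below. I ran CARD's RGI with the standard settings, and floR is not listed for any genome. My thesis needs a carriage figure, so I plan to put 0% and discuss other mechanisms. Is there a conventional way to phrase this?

**Best answer**

Five isolates with high MICs and no reported gene, in a species that CARD covers poorly, suggest that your output may be incomplete. By default, RGI shows only Perfect and Strict hits. Its bitscore cutoff can be so tight that a complete floR with 99% protein identity is ranked Loose and never printed. Your carriage figure is still unknown.

Repeat all 36 runs using `rgi main` with `--include_loose`. Expect many weak matches, and sift every category for at least 80% identity and 80–120% of reference length, with the alignment covering most of the reference. These values are unvalidated, so sort by identity and see whether a gap separates the candidates from the background. Look closely wherever `Best_Hit_Bitscore` is just under `Pass_Bitscore`.

Next, put every assembly through ResFinder, keeping imperfect matches. Count intact genes that both tools support, and settle conflicts by aligning directly to floR.

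If those five still lack it, search their annotations and accessory genes for other candidates, and write "floR not detected", giving versions and thresholds.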